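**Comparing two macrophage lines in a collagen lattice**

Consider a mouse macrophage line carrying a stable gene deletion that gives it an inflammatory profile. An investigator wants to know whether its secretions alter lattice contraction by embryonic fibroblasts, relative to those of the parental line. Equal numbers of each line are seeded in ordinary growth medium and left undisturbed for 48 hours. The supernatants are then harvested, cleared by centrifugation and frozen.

These supernatants can be tested directly. Conditioned medium becomes misleading when a wash, intended to remove polarising agents, also removes an early burst of cytokines. Here the phenotype is genetic, no agents were added, and the medium was never replaced, so the harvest covers the whole secretion period.

Apply each supernatant to polymerised lattices alongside unconditioned medium, with serum matched and at least three independent harvests. Record areas initially and daily for three days, then compare the lines by percentage contraction, 100 × (1 − area/initial area).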